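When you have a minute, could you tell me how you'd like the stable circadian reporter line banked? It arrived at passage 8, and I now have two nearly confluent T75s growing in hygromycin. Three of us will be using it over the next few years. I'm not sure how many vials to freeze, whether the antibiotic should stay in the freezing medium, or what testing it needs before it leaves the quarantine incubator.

Please make a two-tier bank, with about 10 master vials now and about 30 working vials grown from one of them. Leave hygromycin out of the freezing medium, since selection achieves nothing there and adds stress.

1. Split both flasks now, before they overgrow. Keep most cells under selection, expanding into about four T175s, and carry a small flask without any antibiotics for testing.
2. Test that flask for mycoplasma by PCR after a week or two, using medium that has sat on dense cells for two to three days. Check for bacteria and fungi too. Send a pellet for STR profiling if the line is human or mouse, or a species check otherwise.
3. Freeze the masters at 70 to 80% confluence and over 90% viability, without waiting for results. Use 1 to 2 million cells per vial in 1 ml of complete medium with 10% DMSO. Cool at about 1°C per minute to minus 80°C, then transfer to vapour phase nitrogen the next day, marked as quarantined.
4. Thaw one master after a few days and check recovery, restoring hygromycin at the sender's concentration after 24 to 48 hours.
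5. Confirm that these cells oscillate. Synchronise with 100 nM dexamethasone for an hour or two, change to recording medium (with luciferin for a luciferase reporter), and record for five days. Save the period and amplitude as our reference.
6. Release the line once mycoplasma, identity and rhythm checks pass, then expand that thaw into the working bank and retest for mycoplasma. If either test is confirmed positive, discard the affected stocks and start from clean cells.

Each of you should thaw a fresh working vial every two to three months of use, or sooner if rhythms weaken. When five remain, make another batch from a master. Label everything with passage and date, and keep two or three masters in a separate tank so one failure cannot cost us the line.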